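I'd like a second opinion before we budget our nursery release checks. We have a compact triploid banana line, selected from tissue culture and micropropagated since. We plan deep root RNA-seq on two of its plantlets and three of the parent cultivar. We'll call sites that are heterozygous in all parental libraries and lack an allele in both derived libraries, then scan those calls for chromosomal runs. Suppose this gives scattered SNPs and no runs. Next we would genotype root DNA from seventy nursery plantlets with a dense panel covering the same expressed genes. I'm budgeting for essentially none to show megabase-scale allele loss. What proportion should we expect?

What is this filter built to find? It finds changes fixed in a uniform clone, where any two plantlets stand for the rest. Is a micropropagated banana line uniform? I can't count on that. Shoots arise from multicellular meristems, which can be mosaic. Repeated subculture can sort those cells into different sublines and add new deletions. A shared compact habit doesn't establish a shared genome.

Could triploidy hide a loss? Partly, since losing one copy removes an allele only where that copy alone carried it. But a megabase segment should usually contain many such sites. Could tissue or gene coverage explain a mismatch? Both assays use roots and the same expressed genes, so I think those risks are small.

What happens if only some plantlets carry a loss? You require the allele to be missing from both derived libraries. One intact plantlet therefore erases the whole run. If half the nursery carried a given deletion, both sampled plants would have it only a quarter of the time. Even at seventy percent, you would miss it about half the time. Different losses in the two plants would also vanish. The panel scores plants individually and would reveal them all.

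Can I get a proportion from this result? Not a reliable one. It argues against a large loss fixed throughout the line. It fits zero carriers, a sizeable minority or even a majority. Given the tissue culture origin, I think tens of percent is a real possibility.

I wouldn't budget for essentially none. I would provisionally allow for about a third, roughly 23 plants, as a planning figure only. Before fixing the budget, run the panel on fifteen to twenty plantlets from different subculture lineages. Score each separately against the parent, and use that rate.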